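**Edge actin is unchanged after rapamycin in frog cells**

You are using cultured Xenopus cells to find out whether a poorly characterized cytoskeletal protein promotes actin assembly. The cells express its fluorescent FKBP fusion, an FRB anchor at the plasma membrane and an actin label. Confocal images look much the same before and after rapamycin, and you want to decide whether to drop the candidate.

**Likely cause**

The candidate may never have reached the membrane. A protein bound to actin cannot diffuse readily to FRB, so its activity there remains untested. Extending rapamycin treatment beyond 20 hours risks toxicity. Instead, take actin apart briefly, capture the released protein and let the filaments grow back.

**Diagnosis**

Co-express free FKBP with a different fluorophore and give rapamycin. If nothing moves, fix the drug or anchor. If both proteins move, depolymerization is unnecessary. If free FKBP moves by itself, use the remedy below.

**Remedy**

1. Collect pretreatment images of fresh cells.
2. Add **latrunculin A to 500 nM and rapamycin to 1 µM** at the same time.
3. Watch for about 15–20 minutes at intervals of a minute or less. Move on when micron-sized actin foci are present and the candidate is at the membrane. The foci can vanish within several minutes.
4. Replace the medium three times in about three minutes, at the cells' growth temperature. **Omit latrunculin but keep 1 µM rapamycin**, including in the final medium.
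5. Start recording right away and continue for tens of minutes. A delay of two or three minutes can miss the onset of regrowth.
6. Put a control dish through the same pulse and washes without rapamycin.
7. Calculate mean intensity in the outermost 1 µm divided by mean cytoplasmic intensity, for both candidate and actin. Confirm that edge actin itself rises more than in the control, because cytoplasmic loss also inflates the ratio.

**Cautions**

The recipe has been tried only on overexpressed DAAM1 in few cells, so pilot the dose and duration in yours. Latrunculin probably will not help if another structure holds the candidate. A positive result applies to cells recovering from depolymerization, and showing direct polymerization takes further work, such as recruiting a mutant defective in assembly.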